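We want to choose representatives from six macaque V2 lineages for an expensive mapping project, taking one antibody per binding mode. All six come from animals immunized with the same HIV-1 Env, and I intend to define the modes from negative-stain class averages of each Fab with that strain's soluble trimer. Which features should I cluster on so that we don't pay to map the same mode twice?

Cluster on footprint and approach direction on a shared, intact trimer. Getting that trimer is the main job. Certain V2 Fabs decorate only detached protomers of one Env, although they bind a different Env without its falling apart. A "disruptor" cluster could therefore lump distinct antibodies together or separate similar ones.

Image any such Fabs on stabilized CH505.N156Q SOSIP. The best candidates neutralize tier 1 viruses strongly, neutralize primary strains weakly and improve when the N156 glycan is missing.

If you need your own strain, you can try N156Q in its stabilized soluble trimer, keeping N160, though that change alone has not been shown to rescue complexes. Some N156 mutants bind PGT145 badly, so measure binding before purification. If it is poor and 2G12 binds, consider 2G12 affinity plus size exclusion. Confirm whole trimers by EM before Fab goes in, and judge success by class averages, since protomers also give binding signals.

If your mutant yields no bound trimers, move all six Fabs to CH505.N156Q and choose representatives there.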